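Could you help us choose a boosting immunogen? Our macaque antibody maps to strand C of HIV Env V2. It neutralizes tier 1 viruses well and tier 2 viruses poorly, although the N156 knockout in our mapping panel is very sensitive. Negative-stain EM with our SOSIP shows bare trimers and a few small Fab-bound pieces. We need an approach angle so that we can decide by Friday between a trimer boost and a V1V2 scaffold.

A quick reading would label this antibody a trimer breaker and send you to the scaffold prematurely. Your N156 result suggests that it needs occluded-open Env, whose protomers rotate outward but stay assembled, uncovering V2 surfaces that neighbors normally block. Postpone the choice until you have tested this.

First, reconstruct the small Fab-bound particles and superimpose them on closed and occluded-open models. Clashes confined to the closed model support the idea.

Next, make your SOSIP with N156Q, keeping its other stabilization. Losing this apex-stabilizing glycan can turn undetectable complexes into obvious classes. Some N156 mutants bind PGT145 poorly and form more non-native particles, so test binding before using that column. If it is weak and your Env binds 2G12, use 2G12 instead. Follow with size exclusion and confirm intact trimers by EM.

Incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Image this alongside parent plus Fab and mutant alone, and measure your angle on the intact complex.

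Support for this approach is limited, so you may need another Env background. Boosting performance will need its own test.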